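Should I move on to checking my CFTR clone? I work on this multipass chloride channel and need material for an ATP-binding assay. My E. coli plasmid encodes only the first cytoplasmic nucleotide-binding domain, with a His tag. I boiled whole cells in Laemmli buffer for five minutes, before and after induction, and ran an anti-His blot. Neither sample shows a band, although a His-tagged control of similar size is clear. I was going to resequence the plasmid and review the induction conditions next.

Yes, go ahead with those checks. What matters for sample preparation is the piece of protein you actually express.

Very hydrophobic proteins with many transmembrane helices can vanish from a blot after heating in SDS, sometimes even after incubation at 37°C. Aggregation is the likely reason. For a construct containing the channel's membrane-spanning regions, I would ask you to prepare fresh cells in sample buffer at room temperature before questioning expression.

Your insert contains just a cytoplasmic domain, so those helices are absent and boiling is appropriate. The domain might fold poorly and enter inclusion bodies, but you loaded whole cells, and hot SDS buffer normally dissolves that material well enough to detect it.

Confirm the insert sequence and the reading frame through the His tag. Make sure the host suits the promoter, since a T7 vector needs a source of T7 RNA polymerase, as in BL21(DE3). Then use a fresh transformant and fresh inducer, collect samples at several times, and boil them just as you did before.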